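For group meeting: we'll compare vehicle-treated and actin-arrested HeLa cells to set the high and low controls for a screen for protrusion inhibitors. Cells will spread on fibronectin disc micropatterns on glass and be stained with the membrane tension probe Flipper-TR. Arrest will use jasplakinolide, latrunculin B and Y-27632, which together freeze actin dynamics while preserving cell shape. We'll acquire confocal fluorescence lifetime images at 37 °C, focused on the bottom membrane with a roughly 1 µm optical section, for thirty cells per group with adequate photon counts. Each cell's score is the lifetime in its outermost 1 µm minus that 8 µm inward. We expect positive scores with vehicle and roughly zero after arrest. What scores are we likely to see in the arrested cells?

Flipper-TR lifetime reports how tightly lipids pack around the probe, which depends on composition as well as tension. Each pixel pools photons from every labelled membrane in the optical section. A zero score therefore requires the two sampled regions to match in more than actin activity.

Photon counts are adequate, and thirty cells should reasonably limit random error. A uniform lifetime shift from the drugs or temperature would largely cancel in the subtraction. Neither point addresses a systematic difference between edge and interior.

Geometry supplies one. The rim of a spread HeLa cell is typically only a few hundred nanometres thick, so a 1 µm section collects both its bottom and top membranes. At 8 µm inward, the cell is usually thick enough that the top membrane is largely excluded. The score thus compares a mixture of free and substrate-facing membrane with mostly substrate-facing membrane. These need not have the same lifetime, since adhesion can alter both lipid organisation and tension. If the top membrane were 0.4 ns longer and supplied half the rim's photons, the score would be about 0.2 ns with no gradient along the bottom at all. Any internalised probe, which generally has a shorter lifetime, would lower the interior value and also push the score upward.

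Would arrest remove this? The cocktail preserves shape, so it preserves the thin rim and the unequal sampling. It also leaves adhesion and a frozen cortex in place, which can maintain local differences in packing. Only the contribution requiring ongoing actin dynamics should disappear.

I therefore expect arrested cells to retain a positive score, probably below vehicle but possibly close to it. The size is unmeasured, and the sign is less certain than the warning against assuming zero. Before adopting these controls, take lifetime z-stacks of a few cells per group to compare top and bottom membranes. Then use the measured arrested score as the floor, proceeding only if it separates clearly from vehicle.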